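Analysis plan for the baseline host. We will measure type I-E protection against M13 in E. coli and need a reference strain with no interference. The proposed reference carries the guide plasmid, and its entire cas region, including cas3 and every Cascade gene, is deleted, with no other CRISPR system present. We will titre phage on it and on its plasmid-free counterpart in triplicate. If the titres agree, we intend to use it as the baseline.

A lack of plaque protection is ambiguous when a weakened type I-E variant retains machinery that could still restrict a target plasmid. This reference has neither Cascade nor Cas3, so there is no residual interference for plaquing to miss. We will calculate each titre as plaques divided by the volume of undiluted stock plated, and compare the two hosts on a logarithmic scale. Given matching titres, we will adopt the deletion strain as the interference-free baseline and express every test strain's efficiency of plating as its titre divided by that baseline.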